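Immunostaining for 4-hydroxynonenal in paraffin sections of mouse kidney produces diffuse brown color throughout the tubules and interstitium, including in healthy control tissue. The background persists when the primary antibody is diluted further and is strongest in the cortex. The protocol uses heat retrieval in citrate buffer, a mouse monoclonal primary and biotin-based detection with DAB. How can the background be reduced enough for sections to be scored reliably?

The likeliest causes are endogenous biotin and binding of the anti-mouse secondary to mouse IgG in the tissue, probably together. Cortical tubules are rich in biotin, which heat retrieval unmasks, while endogenous IgG accounts for interstitial staining. I would switch to a biotin-free mouse-on-mouse HRP polymer kit, which addresses both.

To confirm the source, run three healthy sections with your usual retrieval and blocking but no primary:

1. Apply DAB alone. Color indicates endogenous peroxidase, so quench with fresh 3% hydrogen peroxide for 10 minutes.
2. Apply streptavidin-HRP or ABC, then DAB. Additional tubular staining indicates biotin. If you must keep this detection system, block after retrieval with avidin and then biotin for 15 minutes each, although this can be incomplete in kidney.
3. Apply the secondary and full detection. Additional interstitial and vascular staining indicates mouse IgG. Use a mouse-on-mouse block or unconjugated anti-mouse Fab fragments at about 0.1 mg/mL for an hour, since normal serum will not block it.

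Once the no-primary control is clean, titrate the primary again overnight at 4°C on healthy and known injured kidney, such as ischemia-reperfusion tissue. Choose the dilution that separates them best and fix the DAB time. Moving the peroxide quench to after the primary, but before any HRP reagent, avoids oxidizing the tissue before antibody binding.

If background persists, use a rabbit anti-4-HNE antibody with an anti-rabbit polymer that does not cross-react with mouse IgG, and compare shorter retrieval with none. Healthy tubules contain some 4-HNE adducts, so faint staining may be real. It should disappear when the antibody is preabsorbed with HNE-modified BSA and be absent with an isotype control.

For scoring, stain all groups together, image at fixed settings and use a blinded H-score or DAB optical density, assessing cortex and medulla separately.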